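A parasitologist might reasonably expect that harming Theileria, which drives white blood cells to multiply, would halt those cells. Yet some compounds deplete the parasite while its hosts grow on for days, possibly because the survivors suffice. A screen based on host growth discards them.

Microbiologists can similarly overlook gene duplications by watching a glowing marker beside the gene, since the copied stretch need not include it. Both tests watch for a side effect that the real event doesn't always produce.

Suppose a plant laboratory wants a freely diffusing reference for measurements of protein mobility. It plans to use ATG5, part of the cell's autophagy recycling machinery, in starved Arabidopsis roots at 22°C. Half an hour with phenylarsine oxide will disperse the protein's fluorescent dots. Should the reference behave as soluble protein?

Dots are another such side effect. They appear only when membrane-bound molecules crowd together, so counting on them overlooks attachment. The laboratory risks defining "free" with tethered protein, which would be expected to move more slowly.

With this drug, ATG5 looks dissolved even as more of it sediments with membranes, probably because it sits on tiny unfinished structures. Before calling this a block in attachment, the researchers should grind identically treated roots without detergent, remove debris, and spin at 137,000 × g for 20 minutes. They should compare membrane-associated ATG5 with solvent-treated controls, and separately measure a later step, the joining of ATG8 to lipid. Retained ATG5 with less lipidated ATG8 would point to a block after attachment, and disqualify the reference.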